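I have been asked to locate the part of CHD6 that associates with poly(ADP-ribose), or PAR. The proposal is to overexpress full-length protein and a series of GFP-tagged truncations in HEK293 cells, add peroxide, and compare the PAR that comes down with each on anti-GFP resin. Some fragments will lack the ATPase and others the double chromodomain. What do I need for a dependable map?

I must offer every fragment the same amount of PAR, which means putting the polymer on beads. Full-length CHD6 strongly suppresses peroxide-induced PAR in HEK293 cells, even under inhibition of the degrading enzyme PARG. My reference lane could thus be empty despite a real association.

The truncations add a second difficulty. In A549 cells without endogenous CHD6, suppression depends on the ATPase and double chromodomain. If that holds in my cells, removing either would restore PAR, and I might mistake this for improved binding.

I will load a single batch of streptavidin-agarose with biotin-PAR, quench with biotin and wash. Each extract will be made in NETN with protease inhibitors and 5 µM PARG inhibitor. I will rotate 2 mg with 5 µL of packed beads for 2 hours at 4 °C, wash up to five times and blot for GFP. My controls will be biotin-only beads, GFP alone and CHD4.

This will locate regions needed for association with supplied PAR, whether direct or through a partner. I will draw the map from each fragment's bead recovery relative to its input.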